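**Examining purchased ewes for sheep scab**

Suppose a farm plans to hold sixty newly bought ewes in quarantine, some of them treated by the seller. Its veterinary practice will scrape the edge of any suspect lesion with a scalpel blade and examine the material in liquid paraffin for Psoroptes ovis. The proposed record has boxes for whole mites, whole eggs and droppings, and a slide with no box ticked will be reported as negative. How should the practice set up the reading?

Every box on this record, apart from droppings, requires something to be whole. Scraped material often contains only pieces, probably produced by cutting and hatching. In human scabies, about a third of blade scrapings with any mite material hold fragments but no intact mite or egg. A record like this one misses those that also lack pellets, however long the search. Sheep scab involves another host and a surface-living mite, so the practice needs its own estimate.

Define fragments before reading begins, accept them as positive, and record five findings separately:

- A mite shows its mouthparts and most of its body in one field.
- An egg has a complete shell.
- Mite fragments are mouthparts, legs or body pieces, sometimes only a bristle or a few spines.
- Eggshell fragments are joined halves, single halves, slivers or irregular scraps.
- Fecal pellets count only in piles.

Slivers and scraps resemble artefacts and need a second reader. Doubt about them is no reason to reject a clear leg or half shell. Report positivity with and without fragments, and list treated ewes separately, since remains alone do not establish live infestation. Earlier totals that excluded pieces are lower bounds on slides with mite material and should not be scaled up.

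Whether these categories add anything to routine reading depends partly on what the readers already count. To find out, collect consecutive sheep slides from across the practice until about 30 to 50 are routine positives. Have a second person, blind to the results, list every feature on every slide, negatives included. Count the routine negatives with fragments that two readers agree on. If there are any, keep the categories and report both rates. If there are none, the existing reading can stand.

For this purchase, record all five findings and keep the group in quarantine for veterinary review if any ewe yields agreed fragments.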